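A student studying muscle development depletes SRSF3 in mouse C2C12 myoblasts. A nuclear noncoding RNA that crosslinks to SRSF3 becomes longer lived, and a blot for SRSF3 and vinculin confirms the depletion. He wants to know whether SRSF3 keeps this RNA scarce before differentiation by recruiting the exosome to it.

Question 1. Most people would first try a second siRNA and an SRSF3 rescue. Would these establish recruitment?

They would only address off-target effects. In HeLa cells, SRSF3 depletion also lowers RBM7, ZCCHC8 and MTR4, which form the exosome adaptor NEXT. Such a loss could stabilize even a crosslinked RNA, recur with every siRNA and reverse upon rescue.

Question 2. What should he measure first?

The evidence comes from HeLa westerns, so he must check his myoblasts. He should blot depleted and control cells for SRSF3, all three NEXT proteins, RRP40 and vinculin, alongside serial dilutions of control lysate. He should also assay a promoter upstream transcript in nuclear RNA, using RRP40 depletion to show what impaired decay looks like.

Question 3. How should the outcome shape his claim?

If the partners and control transcript are unchanged, machinery loss is unlikely. If NEXT falls, he must present the effect as possibly indirect. He could then mutate the binding sites and follow decay in undepleted myoblasts, sampling nucleus and cytoplasm because SRSF3 also assists export.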